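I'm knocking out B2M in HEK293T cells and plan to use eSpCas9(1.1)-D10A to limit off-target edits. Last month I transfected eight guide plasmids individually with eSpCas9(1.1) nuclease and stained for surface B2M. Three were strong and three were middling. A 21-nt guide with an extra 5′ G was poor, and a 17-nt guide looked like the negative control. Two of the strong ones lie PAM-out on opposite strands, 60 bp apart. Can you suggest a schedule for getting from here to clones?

Before committing to those two, put all eight guides into a pair screen with your nickase. Nuclease results underestimate some useful nicking guides. Your 21-mer could make the best pair with a strong partner, and even the 17-mer remains a candidate.

On day 0, transfect every opposite-strand, PAM-out pair up to about 100 bp apart. Run three independent replicates, with a non-targeting control and each guide alone, all at the same total DNA.

Around day 3, measure the transfected fraction. Around day 10, stain and calculate (B2M-negative fraction − background) / transfected fraction. Treat differences within replicate variation as ties, and keep each guide until all its pairs are clearly beaten.

Then repeat the front-runners and sequence across both nick sites, expecting mostly deletions. Isolate clones from the best reproducible pair, settling ties by predicted off-targets. If everything is weak, try ordinary or Sniper D10A before designing new spacers.

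Also check whether that extra G matches the genome. The limited evidence for rescue concerns a matched extension, so a mismatched G needs proving in your own pairs.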